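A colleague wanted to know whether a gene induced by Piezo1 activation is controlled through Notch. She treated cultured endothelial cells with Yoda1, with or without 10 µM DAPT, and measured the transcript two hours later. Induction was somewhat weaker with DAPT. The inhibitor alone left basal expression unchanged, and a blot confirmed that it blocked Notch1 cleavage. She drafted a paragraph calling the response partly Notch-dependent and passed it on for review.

The usual reading credits Notch with whatever DAPT removes, but DAPT can also weaken the stimulus. At 10 µM it can cut Yoda1-evoked calcium entry by roughly 30%, which could shrink any calcium-dependent response. Neither her blot nor her stable baseline excludes this. Near-complete loss would be harder to explain this way, but a modest loss is inconclusive.

Her priority is to measure calcium with the inhibitor present, since the evidence for this effect is limited to one endothelial cell type and its size may vary. In parallel wells with the same doses and timing, she should load 2 µM fura-2-AM for one hour, wash for 30 minutes, record a 60-second baseline and add Yoda1. She should integrate the baseline-subtracted 340/380 ratio over a fixed window covering the sustained response, then subtract the matching control without Yoda1. The fractional loss is 1 − (area with inhibitor / area with vehicle).

She also needs a second blocker. The ADAM10 inhibitor GI254023X at 5 µM can suppress Notch1 cleavage without detectably altering calcium entry. She should cross vehicle and Yoda1 with vehicle and each inhibitor, measuring cleaved Notch1 at 30 minutes and transcripts at two hours, with HES1, HEY1 and DLL4 as positive controls. Every group should be normalised to the shared vehicle control, because inhibited cleavage can approach background. Both proteases have other substrates, so naming Notch1 requires NOTCH1 knockdown. These interventions need calcium checks too.

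If calcium falls, she cannot subtract one percentage from the other, because transcription need not follow calcium linearly. A reasonable but unvalidated control is to lower Yoda1 until calcium matches the DAPT condition, then compare induction.

Her claim stands if interventions that spare calcium also reduce induction. If they block cleavage and leave induction intact, she should suspect DAPT's upstream effect. For now, the paragraph should report the decrease and say that reduced calcium entry could explain it.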